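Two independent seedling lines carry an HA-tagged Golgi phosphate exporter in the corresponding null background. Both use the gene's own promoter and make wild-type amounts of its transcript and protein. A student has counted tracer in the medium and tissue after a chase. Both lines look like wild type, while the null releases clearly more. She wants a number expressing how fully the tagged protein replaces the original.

Release reflects a baseline plus apparent secretion of phosphate stranded in the Golgi. Strong overexpression can add another loss, probably through transporter at the surface, but these lines make normal amounts, so the ordinary comparison holds. Let F be medium counts divided by medium plus tissue counts. The full defect is F(null) − F(wild type), and the portion repaired is F(null) − F(line). Dividing the second by the first gives the fraction restored. Her lines match wild type, so that fraction is near one, and she can report complementation.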